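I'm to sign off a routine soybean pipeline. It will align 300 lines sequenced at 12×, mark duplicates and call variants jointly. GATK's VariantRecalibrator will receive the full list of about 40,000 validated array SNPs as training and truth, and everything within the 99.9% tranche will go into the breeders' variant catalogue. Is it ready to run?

The word I keep returning to is "validated". That judgement comes from a different technology, and we are borrowing it to define what a good measurement looks like in ours. Things can be perfectly real and still be measured badly. If I make a classifier accept those cases, I should expect it to accept some rubbish with the same appearance.

The recalibrator will never see how nicely a marker behaves on the array. It sees our mapping quality, strand bias and so on, and it may reject only about forty truth sites. If hundreds look bad in our reads, the cutoff has to sink to accommodate them, and the catalogue will probably gain false SNPs. The evidence for that is indirect and comes from tomato, so I need to count the poor markers in soybean. Adding good training sites wouldn't release the obligation to keep the bad truth sites.

I'll approve it once the resource is screened on our own annotations. I'll take the array positions out of the raw joint calls, plot their distributions, and start by dropping records with QD < 2, FS > 60, MQ < 40 or SOR > 3. The survivors become both training and truth, with a prior of 13, or about 95% confidence. Only the resource gets hard-filtered, and the full callset goes into recalibration raw.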